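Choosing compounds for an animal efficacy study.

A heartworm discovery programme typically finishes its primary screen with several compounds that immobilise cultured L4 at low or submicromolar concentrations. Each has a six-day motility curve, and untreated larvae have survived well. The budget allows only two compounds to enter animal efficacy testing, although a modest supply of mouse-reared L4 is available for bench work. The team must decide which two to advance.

The usual first move is to rank the hits by IC50, retest them on mouse-reared larvae at perhaps ten times that value, and discard those that fail. This rule could reject moxidectin itself, an effective preventive that immobilises cultured L4 below 1 µM but may need tens of micromolar against host-reared ones. Culture yields stunted and probably fragile worms, so good control survival does not guarantee normal sensitivity. Selection should wait for a much wider retest.

First, give each hit a series extending 300–1,000-fold above its own cultured IC50. Multiples of 1, 10, 30, 100, 200 and 300 put most larvae where they are likely to be informative, and 1,000 can be added for soluble compounds. This reach does most to prevent false rejections.

Second, look for precipitation in complete medium before committing larvae. Stop each series at its solubility limit, state concentrations as nominal, and prepare a vehicle control with the greatest solvent content used.

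Third, expose cultured and mouse-reared larvae in parallel, matching age, isolate and medium. Measure their lengths and inspect their moults to verify the developmental difference. Moxidectin makes a useful benchmark.

Fourth, model day-six percentage immotility as bottom + (top − bottom) × C/(IC50 + C), where C is concentration and bottom and top are the plateaus. The observations must span 50%. List a compound that never reaches it as having an IC50 above its highest usable dose, and treat estimates without an upper plateau as approximate.

Finally, compare candidates using the host-reared results together with what is known of their exposure and tolerability in animals. A high paralysis IC50 alone does not predict treatment failure. Do not substitute a blanket correction of the screening values: the shift is documented for very few drugs, and if it differs among the hits, their order may change.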